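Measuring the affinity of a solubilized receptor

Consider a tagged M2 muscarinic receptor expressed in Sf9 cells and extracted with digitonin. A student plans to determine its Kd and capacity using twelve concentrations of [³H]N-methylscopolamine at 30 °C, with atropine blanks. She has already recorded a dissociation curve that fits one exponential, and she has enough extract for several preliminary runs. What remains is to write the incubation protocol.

This assay needs about 15 hours. Binding passes through a maximum near 20 minutes, drops substantially, and is steady between 9 and 21 hours. The drop resembles denaturation, but its ending above zero favors slow redistribution toward weaker binding, although the mechanism is unproven. The dissociation curve gives no warning. Stopping after five half-lives, or stopping early to spare the protein, therefore exaggerates affinity, capacity or both.

To confirm the timing, follow specific binding at 2, 10 and 60 nM, bracketing the expected Kd of about 10 nM. Take closely spaced samples for an hour, and further samples at 3, 6, 9, 15 and 21 hours. Fit

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t)

without forcing the plateau P to zero. Select a time at which all three traces have leveled off after their decline, and check their endpoints against a separate saturation experiment.

Persistent loss points to inactivation. If a fragile subpopulation might explain the plateau, test whether a late saturating dose of radioligand restores the missing binding.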